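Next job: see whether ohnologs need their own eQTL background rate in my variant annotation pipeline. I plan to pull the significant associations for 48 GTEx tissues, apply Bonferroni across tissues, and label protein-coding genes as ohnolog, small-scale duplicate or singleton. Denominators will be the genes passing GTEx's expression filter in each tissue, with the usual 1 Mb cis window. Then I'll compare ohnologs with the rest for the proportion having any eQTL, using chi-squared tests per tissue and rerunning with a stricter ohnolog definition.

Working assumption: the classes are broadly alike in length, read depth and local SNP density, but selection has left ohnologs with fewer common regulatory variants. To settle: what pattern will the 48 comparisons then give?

Let's start with what makes a gene count as having an eQTL: it needs a common regulatory variant, and we need the power to detect it. If ohnologs have fewer such variants and power is similar, fewer will cross the threshold.

Could expression level fake that gap? Better-measured genes do yield more eQTLs, but ohnologs would need substantially lower coverage, and we've assumed similar read depth and counted only expressed genes. Length and SNP density are also comparable, so little room remains for a detection artefact.

Could the proportions saturate? Pooled across 48 tissues, nearly every gene might have a hit, hiding the difference. But we're testing each tissue separately after extra Bonferroni correction, which keeps us well below that ceiling. The correction mostly costs us power in small tissues.

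So we should see a lower proportion of ohnologs with an eQTL in nearly all tissues, with the clearest significance in well-sampled ones and perhaps some nonsignificant results in the smallest. The stricter definition should preserve the direction and may widen the gap. Tissues share donors and variants, so these aren't 48 independent confirmations, but the pattern would justify a separate, lower, tissue-specific background rate for ohnologs.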